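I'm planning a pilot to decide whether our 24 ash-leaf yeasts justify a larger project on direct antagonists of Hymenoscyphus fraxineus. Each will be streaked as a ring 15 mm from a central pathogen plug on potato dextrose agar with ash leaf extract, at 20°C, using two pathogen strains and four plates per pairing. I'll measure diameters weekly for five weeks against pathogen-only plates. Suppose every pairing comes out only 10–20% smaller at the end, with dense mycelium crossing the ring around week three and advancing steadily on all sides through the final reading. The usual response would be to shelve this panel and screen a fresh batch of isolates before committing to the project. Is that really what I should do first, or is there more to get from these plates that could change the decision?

Colony diameter records how far the leading hyphae have travelled, so the first concern is whether strong antagonism could hide behind a nearly normal width. A fungus can spread as a thin, starved film while making very little biomass, but this mycelium is dense. It can also grow normally until it meets an antagonist and then stop, leaving a large colony with a dead margin. Here, however, it crosses the ring around week three and keeps advancing for about two more weeks, which shows that the margin remains alive after prolonged contact. Escape through a gap in the streak would give local lobes, whereas this advance occurs on all sides.

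The comparison could be compressed if the controls reached the dish wall early and the paired colonies then caught up. That would make 10–20% an underestimate of the earlier slowing, and the weekly measurements would already show it. Even so, it would amount to a delay that the pathogen overcomes. Nor is the small reduction good evidence of a specific inhibitor, since a ring of growing yeast consumes nutrients and can change the pH, and a similar effect from all 24 isolates fits such general competition well.

Microscopy at the crossing might reveal some distorted hyphae, and subculturing could test viability, but neither is likely to alter the decision. Local damage would evidently have been too slight to contain the colony, and continued extension already answers the viability question. Inadequate exposure is also unconvincing, because the yeasts have about three weeks to establish and release metabolites before direct contact. Two pathogen strains and four plates per pairing make it unlikely that a strong effect was missed by chance. The yeasts might behave differently in leaves, for example by inducing host resistance, but these plates cannot reveal that, and the proposed project concerns direct antagonists.

On that outcome, the panel should be shelved and a fresh batch screened before any commitment to the larger project. Confidence is high that these isolates lack strong direct antagonism under the tested conditions, and that further work on the same plates would not change the choice.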